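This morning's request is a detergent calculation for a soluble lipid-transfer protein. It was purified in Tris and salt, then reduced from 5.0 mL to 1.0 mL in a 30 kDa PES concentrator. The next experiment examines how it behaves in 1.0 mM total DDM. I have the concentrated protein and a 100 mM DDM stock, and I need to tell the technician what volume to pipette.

Does the concentrator matter here? It would if DDM had been in the feed, since detergent buildup depends on the device and starting concentration and cannot be read from micelle mass and cutoff. But this protein was spun in Tris and salt alone. There was no detergent to retain, so I can use the ordinary dilution calculation.

Stock volume = target × sample volume / (stock − target) = 1.0 × 1.0 / (100 − 1.0) = 0.0101 mL.

I will ask the technician to add 10.1 µL and mix gently.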